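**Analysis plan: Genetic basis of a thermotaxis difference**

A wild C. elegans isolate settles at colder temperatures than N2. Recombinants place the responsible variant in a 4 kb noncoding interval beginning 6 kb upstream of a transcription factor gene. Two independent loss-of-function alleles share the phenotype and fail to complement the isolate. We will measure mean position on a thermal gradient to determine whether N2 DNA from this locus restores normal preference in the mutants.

A quick negative from one clone spanning gene and interval could wrongly exclude the correct gene. The recombinants locate a strain difference but say nothing about invariant regulatory DNA farther out in either direction.

**Primary test.** Our first injection will therefore combine overlapping fosmids, which can recombine in arrays, covering approximately 35 kb upstream and 35 kb downstream. Any neighboring gene containing the interval will be included whole. Each clone will be used at 10 ng/µL with a fluorescent marker.

**Comparisons.** Parallel groups will receive individual fosmids, a compact genomic fragment or marker only. Each will comprise at least three independent lines, assayed at least three times. We will compare line means against the marker-only group.

**Decisions.** Rescue by the combination alone will prompt trimming from each end and a test with the target gene disrupted. If no mixture rescues, we will extend coverage or use complex genomic carrier DNA before reconsidering the gene.

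**Limits.** Guidance on flank length derives from one locus. Success could reflect either distant enhancers or protection from silencing.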